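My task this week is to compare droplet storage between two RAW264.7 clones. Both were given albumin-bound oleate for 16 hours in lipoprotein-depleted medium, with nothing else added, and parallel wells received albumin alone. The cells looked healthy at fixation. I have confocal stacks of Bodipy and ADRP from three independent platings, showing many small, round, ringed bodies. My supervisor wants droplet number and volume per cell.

The standard approach is to count Bodipy bodies with ADRP rings as droplets, and its weakness is that a ring does not always establish the compartment. In macrophages given LDL enriched with cholesteryl hemisuccinate, ADRP can surround lipid that appears to be held in endolysosomes. There I would need to test the ringed bodies for LAMP-2 before naming them. That evidence is narrow and other labs' results are mixed, so anyone using such cargo should check it with a co-stain in their own cells.

These cells, though, received only oleate on albumin. Fatty acid is esterified at the endoplasmic reticulum and packaged into droplets without needing lysosomal hydrolysis. There was no lipoprotein load to get stuck and no treatment expected to impair lysosomes. ADRP is a sound droplet marker here, and I can use the stacks I have.

1. I will confirm that both clones were imaged with the same settings and that the signals are not saturated, since saturation distorts apparent size.
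2. I will hide the clone labels and outline each whole cell, excluding any cut off by the edge of the field.
3. I will segment Bodipy bodies in three dimensions with one threshold for all samples, using the albumin-only wells to judge background and splitting bodies that touch.
4. I will inspect single slices and count each body with an ADRP ring as a droplet, noting separately any too small to score.
5. I will record droplet number and summed droplet volume for each cell. Dividing that volume by total Bodipy volume will show how much of the stained lipid I have accounted for.
6. I will average within each plating and compare the clones, each against its albumin baseline, with platings as the replicates.

I will report these structures as cytosolic lipid droplets, with no extra staining needed.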